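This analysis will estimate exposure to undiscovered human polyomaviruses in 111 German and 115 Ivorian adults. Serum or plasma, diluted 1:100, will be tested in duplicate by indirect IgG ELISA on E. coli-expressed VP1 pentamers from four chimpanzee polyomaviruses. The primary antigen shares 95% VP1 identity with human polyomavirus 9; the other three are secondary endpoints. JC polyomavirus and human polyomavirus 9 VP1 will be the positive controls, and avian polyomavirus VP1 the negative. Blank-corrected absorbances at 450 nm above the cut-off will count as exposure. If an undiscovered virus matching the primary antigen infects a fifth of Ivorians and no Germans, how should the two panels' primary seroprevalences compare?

The ELISA detects any IgG that binds the coated pentamer, whichever virus induced it. At 95% identity, the primary antigen differs from human polyomavirus 9 VP1 at only about 18 of roughly 370 residues. Most surface epitopes should be shared, so polyclonal sera will probably bind both proteins. Distant relatives such as JC virus should contribute much less.

This matters because human polyomavirus 9 is common, with adult seroprevalence of roughly 20 to 50%, including in Europe. For the German panel to read near zero, almost all of those antibodies would have to miss a nearly identical protein. The controls do not remove this signal. Avian VP1 measures nonspecific binding, while the human antigens show that the assay works without identifying which virus elicited the response.

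As a rough illustration, suppose 30% of each panel has cross-reacting antibodies and the two infections are independent. Germans would score 30%. Ivorians would score that 30% plus a fifth of the remaining 70%, giving 44%. The gap shrinks to 14 points, with a 95% margin of about 12 to 13 points at these sample sizes. Moreover, the known virus need not be equally common in both countries, and an ordinary difference in its prevalence could erase, reverse or mimic that gap.

The expected result is therefore substantial seroprevalence in both panels, probably somewhat higher in Ivorians, instead of 20% against zero. Primary absorbances should closely track those for human polyomavirus 9, and positives cannot be counted as exposure to an undiscovered virus. Reactive samples should be preadsorbed separately with soluble human polyomavirus 9, chimpanzee and avian VP1. Only reactivity that survives the human competitor and is removed by the chimpanzee one would support a distinct virus. Even that may miss most true infections at this similarity, so confirmation would need viral sequence, and the more divergent antigens would make better primary endpoints.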